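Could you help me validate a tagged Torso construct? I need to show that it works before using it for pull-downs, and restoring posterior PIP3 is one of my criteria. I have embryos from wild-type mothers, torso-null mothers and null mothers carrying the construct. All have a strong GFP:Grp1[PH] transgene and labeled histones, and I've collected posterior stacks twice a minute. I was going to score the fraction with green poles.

Counting green poles could certify a dead construct. Even nulls can retain or broaden that enrichment, perhaps because the sensor settles on other lipids.

First, register your movies to cycle 10 metaphase. Next, follow every bud over the preceding five minutes, dividing mean rim fluorescence by mean non-nuclear cytoplasmic fluorescence. Finally, compare embryo averages at metaphase itself, as nulls can resemble wild type just 150 seconds beforehand. This readout has little validation, so establish that your nulls fall below wild type before asking whether the construct restores the ratio.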